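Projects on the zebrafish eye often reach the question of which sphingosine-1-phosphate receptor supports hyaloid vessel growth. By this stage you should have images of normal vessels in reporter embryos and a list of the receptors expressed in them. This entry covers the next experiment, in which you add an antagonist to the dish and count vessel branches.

1. Shortlist drugs by their zebrafish behavior, because mammalian labels can mislead. Try 100 µM TY52156 for S1pr1 or 50 µM VPC23019 for broad blockade. Expect no S1pr2 rescue from 50 µM JTE013.
2. Inject each receptor's mRNA separately into one-cell embryos, since these lightly supported assignments need checking against defects of known cause.
3. Give every group each drug or vehicle from 5.5 to 24 hours after fertilization, so unexpected targets show up.
4. Choose the treatment that lowers the affected fraction only for your receptor, because additional rescues suggest additional targets.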